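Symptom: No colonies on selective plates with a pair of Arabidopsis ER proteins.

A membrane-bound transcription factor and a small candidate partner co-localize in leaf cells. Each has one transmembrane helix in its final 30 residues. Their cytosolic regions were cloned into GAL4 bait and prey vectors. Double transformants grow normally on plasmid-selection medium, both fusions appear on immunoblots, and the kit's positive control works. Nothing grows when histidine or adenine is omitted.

Possible cause: The constructs lack the tail anchors, which may carry the interface or hold the proteins in position. Expression checks cannot detect this loss, and gentler selection will not restore a missing interface.

Remedy: Reclone both genes to their natural stop codons as N-terminal GAL4 fusions, in both vectors. Treat these as the main constructs, since membrane attachment need not prevent reporter activation. Retest on both selective media beside the existing deletions, including mixed pairs and both orientations. Add empty vectors and an unrelated tail-anchored ER protein.

Reading the retest: Selective growth of only the intact pair shows that the signal needs the anchor regions, without proving that the helices touch. Growth with the unrelated protein points to nonspecific association. Continued failure calls for split-ubiquitin or an assay in plants.

Limits: This behavior is documented for few proteins and should not be assumed for multipass proteins or luminal binding domains. Confirm a recovered interaction by reciprocal co-immunoprecipitation from leaves, using N-terminal tags on anchored and anchorless versions.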